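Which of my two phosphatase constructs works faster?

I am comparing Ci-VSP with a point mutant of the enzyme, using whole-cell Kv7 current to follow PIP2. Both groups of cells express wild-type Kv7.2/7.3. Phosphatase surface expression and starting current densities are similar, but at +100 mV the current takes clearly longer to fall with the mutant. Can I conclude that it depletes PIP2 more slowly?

Best answer: Yes. Slow decay becomes hard to interpret when the channel is mutated, because altered lipid exchange might delay closure even in a channel that needs more PIP2. Your mutation is in the enzyme. The same wild-type channel reports PIP2 in both groups, so its affinity and exchange kinetics are common to both.

Measure each cell's decay half-time with the same pulse protocol, and compare the groups with a confidence interval. You can report that the mutant phosphatase depletes PIP2 more slowly at +100 mV.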